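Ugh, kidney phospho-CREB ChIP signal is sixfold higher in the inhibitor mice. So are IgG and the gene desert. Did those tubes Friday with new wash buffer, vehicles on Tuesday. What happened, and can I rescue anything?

Most likely Friday's washes were less stringent. IgG and the gene desert rose along with your target, so the sixfold increase looks like background. Because treatment and processing day coincide, this run can't establish a drug effect.

Check the new buffer's recipe first for missing salt or detergent, or a dilution error. Typical washes contain 0.1% SDS and 1% Triton with 150 mM NaCl, then 500 mM, followed by a separate 250 mM LiCl wash. Comparing conductivity with the old buffer will quickly expose a salt mistake.

Next, look at the raw Cts. If Friday's IPs and IgGs came up about 2.6 cycles earlier with unchanged inputs, you have extra carryover. If the inputs came up later instead, suspect input loss or a wrong dilution factor, which might only need recalculating. If you also sheared separately, run decrosslinked inputs on a gel, since fragments well above 200 to 500 bp can raise background and need more sonication.

For a provisional reading, divide target percent input by gene desert percent input for each mouse. That will probably show little difference, but high background can hide a real change, so I wouldn't report it as a negative result or try subtracting IgG.

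The real rescue is leftover chromatin. Split one vehicle sample between Friday's buffer and a carefully remade batch, with phospho-CREB and IgG for each. If background follows the buffer, repeat all the IPs with both groups in every batch, phosphatase inhibitors present and a positive site such as the Nr4a1 promoter. Move the beads to a clean tube at the last wash to leave behind chromatin stuck to the plastic. If no chromatin remains, start from frozen kidney, saving a piece for a phospho-CREB and total CREB western.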